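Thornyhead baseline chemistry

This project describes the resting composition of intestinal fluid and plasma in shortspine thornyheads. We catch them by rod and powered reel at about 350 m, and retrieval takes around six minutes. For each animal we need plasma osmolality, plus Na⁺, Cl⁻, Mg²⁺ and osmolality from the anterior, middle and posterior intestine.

1. Place most fish immediately in aerated seawater at seabed temperature. They need recovery because reeling probably forces seawater into the intestine, even without a swim bladder.
2. Dissect the remainder aboard, labelling them capture-affected. Intrusion raises anterior NaCl and osmolality and dilutes Mg²⁺, imitating an absorption gradient.
3. Sample held fish periodically from about day nine, after four days unfed and undisturbed, because the necessary recovery time is uncertain.
4. Report stable recovered values as the baseline, checking that gut osmolality approximates plasma, as it should at rest.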